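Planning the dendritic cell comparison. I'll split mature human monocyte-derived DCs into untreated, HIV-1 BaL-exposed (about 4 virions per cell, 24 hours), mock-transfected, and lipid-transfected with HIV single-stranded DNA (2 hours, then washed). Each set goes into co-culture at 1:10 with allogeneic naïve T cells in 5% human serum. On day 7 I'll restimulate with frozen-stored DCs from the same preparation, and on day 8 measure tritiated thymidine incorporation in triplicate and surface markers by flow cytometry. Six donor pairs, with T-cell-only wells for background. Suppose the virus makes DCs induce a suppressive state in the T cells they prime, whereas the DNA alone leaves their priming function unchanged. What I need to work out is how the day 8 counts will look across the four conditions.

Day 8 thymidine incorporation will mainly reflect how well the primed T cells respond to restimulation. Untreated DCs should prime a strong allogeneic response, and mock-transfected DCs should do about the same. If the DNA leaves priming unchanged, that condition should match the mock. T cells primed by virus-exposed DCs should divide less and restrain their neighbours.

Could cell loss pass for suppression? Mature DCs are fairly resistant to productive HIV infection, and the lipid exposure is brief and shared with the mock. Priming occurs mostly in the first few days, and every culture gets replacement DCs on day 7, so attrition of the original DCs should not leave one condition without stimulators. BaL could infect some T cells as they activate, although naïve cells start with little CCR5. Any such loss would deepen the expected drop without changing the order, and substantial death would be apparent in the day 8 flow samples.

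I'll average the triplicates, subtract background and compare conditions within each of the six donor pairs, since absolute alloresponses will vary widely.

I expect high, similar counts in the untreated, mock-transfected and DNA-transfected conditions, and clearly lower counts in the HIV-1 BaL condition, probably still above the T-cell-only wells.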